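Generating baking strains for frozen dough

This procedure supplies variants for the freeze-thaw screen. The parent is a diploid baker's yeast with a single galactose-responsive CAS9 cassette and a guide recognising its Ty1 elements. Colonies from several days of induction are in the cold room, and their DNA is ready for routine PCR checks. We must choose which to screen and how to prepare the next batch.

The usual practice is to retain only cassette-positive colonies, which here throws away most of the useful variants.

1. Screen CAS9-negative colonies too. They will predominate, probably because cutting removes the cassette while reshaping other chromosomes.
2. Expect approximately three alterations each, besides aneuploidy. Log the cassette loss separately, because it was selected.
3. Induce the next batch for two to four hours, then switch to glucose. This gives comparable variation and spares most cells.
4. Sequence several clones first, since these expectations are provisional for baking strains.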